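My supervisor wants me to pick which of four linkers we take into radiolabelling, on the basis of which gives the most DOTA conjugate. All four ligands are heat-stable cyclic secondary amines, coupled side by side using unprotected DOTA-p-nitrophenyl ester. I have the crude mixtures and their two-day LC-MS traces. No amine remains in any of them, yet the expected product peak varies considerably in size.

These couplings can leave conjugate with one to three surplus p-nitrophenyl groups on the chelator, splitting it across several peaks. Ranking by the expected peak alone could reject a perfectly good linker. I will check each trace for masses 121.02, 242.04 and 363.06 above the product. Wherever they occur, I will stir the mixture at 70 °C for about 3 hours, before concentrating or adding acid, to turn them into product. Once LC-MS confirms their disappearance, I will purify by HPLC and choose by isolated yield.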